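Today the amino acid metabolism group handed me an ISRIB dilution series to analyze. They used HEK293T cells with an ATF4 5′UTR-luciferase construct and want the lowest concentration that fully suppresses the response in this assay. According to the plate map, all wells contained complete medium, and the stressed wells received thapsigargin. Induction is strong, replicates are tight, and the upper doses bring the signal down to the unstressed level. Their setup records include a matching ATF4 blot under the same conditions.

A quick call of "fully suppressed" would overstate the effect on ATF4 protein if these cells had been deprived of cysteine and methionine. There the reporter rises only weakly, and ISRIB can flatten it while some induced protein persists. I would then need parallel blots under starvation before trusting the bottom of the curve.

The plate map rules that out. These cells had their amino acids, and thapsigargin causes ER stress, where I have no reason to expect the two readouts to diverge. The group's blot also covers the very stress they used. I can analyze this as a normal dose series.

At each concentration I will take (S − I)/(S − U), with S for thapsigargin alone, I for thapsigargin plus that dose, and U for unstressed wells. The large induction keeps the denominator well clear of noise. I will plot inhibition against log concentration, fit the curve, and pick the lowest tested dose on the plateau near 1. That goes back to the group as their working concentration for thapsigargin.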